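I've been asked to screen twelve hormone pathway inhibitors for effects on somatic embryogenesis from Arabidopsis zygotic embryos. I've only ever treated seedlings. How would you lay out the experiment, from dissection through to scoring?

I would screen all twelve at three doses on a standard 2,4-D induction system, then retest the hits. First do an untreated practice run, aiming for at least 60 to 70% of Col-0 explants responding.

- Prepare B5 with 2% sucrose, MES, 0.8% agar and 5 µM 2,4-D at pH 5.8. Add inhibitors after cooling to about 55 °C, keeping DMSO equal throughout, ideally at 0.1% or less. Try your effective seedling dose, a third of it and three times it.
- Collect siliques about 10 to 12 days after pollination. Sterilise for 10 minutes in roughly 1% hypochlorite with a drop of Tween, then rinse three times.
- Dissect with fine needles in a drop of sterile liquid medium, as embryos dry quickly. Keep only undamaged, green, bent cotyledon embryos.
- Plate two dishes of 10 to 15 embryos per dose, rotating between treatments so that silique differences are spread evenly. Two or three compounds per run is plenty. Always include solvent controls and a known suppressor, such as 100 µM yucasin.
- Yucasin can kill freshly dissected embryos, so give that group and its solvent controls one day on induction medium without inhibitor, then transfer both. NPA and 1-NOA can be applied from dissection.
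- Culture at 22 °C under 16 hour days for two weeks, then move to medium without hormones or inhibitors for one week.
- Score coded plates for the percentage of explants forming somatic embryos and the number per explant. Record callus only and dead explants separately. True embryos are smooth and bipolar, whereas trichomes indicate leaves.

Compare each treatment with its own run's control. Confirm hits in three independent runs, ideally adding an unrelated inhibitor or a mutant in the same pathway, and account for plate and run in the analysis.

The main trap is mistaking toxicity for a specific effect. Photograph plates at day seven: explants that grow but later make no embryos are interesting, while bleaching or arrest calls for testing a lower dose and a one day delay in treatment. If controls approach 100%, use less 2,4-D to reveal enhancers. If dissection is limiting, start with one dose per compound, accepting that you may miss weak hits.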